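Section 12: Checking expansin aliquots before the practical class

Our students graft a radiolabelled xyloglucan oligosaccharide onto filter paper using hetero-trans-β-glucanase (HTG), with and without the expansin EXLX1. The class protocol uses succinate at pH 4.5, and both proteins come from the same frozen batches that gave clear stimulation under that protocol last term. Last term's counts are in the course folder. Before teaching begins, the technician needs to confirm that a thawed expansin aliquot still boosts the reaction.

The assay runs at pH 4.5, where these batches are already known to respond. Enhancement can vanish at HTG's optimum of 5.5, so untested preparations need several pH values. Here one suffices.

1. Follow the class protocol unchanged, so that results remain comparable with last term's.
2. Run triplicates with expansin and with matched buffer, to distinguish stimulation from scatter.
3. Subtract inactivated-enzyme blanks, because paper retains some background label.
4. Accept the aliquot if the rate ratio and difference resemble the recorded values, since that indicates retained activity.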